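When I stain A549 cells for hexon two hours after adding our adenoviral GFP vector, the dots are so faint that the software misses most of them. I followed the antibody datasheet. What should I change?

Try the primary at two and five times the concentration, overnight at 4 °C, with a bright Alexa Fluor 568 or 647 secondary at 1:500. Datasheets usually assume infected cells full of new hexon, whereas you're detecting single capsids. Fix in 4% formaldehyde for 15 minutes and permeabilize with 0.5% Triton for five.

Include cells with vector bound on ice and fixed immediately. If those are faint too, switch to an antibody that recognizes intact capsids, such as 9C12 for Ad5. If only the two-hour sample is faint, try cold methanol to improve access.

Take stacks with a 1.4 NA oil objective at 0.3 µm steps and lengthen the exposure. Then set the spot diameter near 0.3 µm and lower the threshold as far as your no-vector control stays clean.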